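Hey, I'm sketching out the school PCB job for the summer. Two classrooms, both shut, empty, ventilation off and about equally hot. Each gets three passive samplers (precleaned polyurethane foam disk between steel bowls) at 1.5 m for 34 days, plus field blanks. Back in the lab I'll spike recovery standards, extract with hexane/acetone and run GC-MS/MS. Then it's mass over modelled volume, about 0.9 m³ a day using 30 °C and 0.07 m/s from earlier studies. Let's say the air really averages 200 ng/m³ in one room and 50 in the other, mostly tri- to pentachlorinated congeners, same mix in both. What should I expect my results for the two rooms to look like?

Picture a PCB molecule drifting between the bowls. It crosses a thin layer of still air, dissolves in the foam, and stays unless the foam is getting full. Your disk samples about 31 m³, while its capacity at 30 °C is roughly a couple of hundred cubic metres for trichlorinated congeners and more for heavier ones. Escape back to the air should cost roughly 10% for the lightest and little for the rest. Sealed and kept cold after collection, it stays put until extraction.

The molecule's arrival rate does depend on air movement, and your 0.07 m/s is borrowed. But uptake scales roughly with the square root of speed, so even a twofold error shifts concentrations by only about 30–40%. Your rate is reasonable for quiet indoor air, and two shut, equally warm rooms should share most of any error. Erasing a fourfold difference would take something like a sixteenfold difference in air speed.

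Expect about 6 µg and 1.5 µg per disk, giving results near 200 and 50 ng/m³ with matching congener profiles. The absolute values may both be off by a few tens of percent in the same direction, but the ratio should be close to four.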